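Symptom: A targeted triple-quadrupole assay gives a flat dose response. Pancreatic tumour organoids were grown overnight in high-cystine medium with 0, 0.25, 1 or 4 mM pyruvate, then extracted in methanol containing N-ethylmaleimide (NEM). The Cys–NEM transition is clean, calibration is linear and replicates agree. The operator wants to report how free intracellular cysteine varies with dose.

Likely cause: The extraction erases the difference before any detector sees it. As NEM consumes free cysteine, the reversible cysteine–pyruvate adduct, 2MTDC, releases more. The transition therefore counts both pools, even with only 0.5 mM NEM.

Remedy: Wash fresh organoids in cold saline and extract with 80% methanol alone. Target 1DC and 3GC, the stable products of cysteine reacting with triose phosphates before harvest. Prepare standards by incubating 2.5 mM labelled cysteine with 1 mM of each triose phosphate separately for one hour at 37°C, then quenching with ten volumes of NEM extraction solvent. Use them to establish transitions and HILIC retention, as both analytes share a positive precursor at m/z 194 with carboxyethylcysteine. Normalise to cell volume and standard area, and plot fold change against dose. Read 2MTDC in unspiked extract. If it climbs while the conjugates drop, sequestration is indicated.

Verification: Do not assume these relative markers work in organoids. Confirm that erastin lowers them, and that dosing changes neither triose phosphates nor conjugate export.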